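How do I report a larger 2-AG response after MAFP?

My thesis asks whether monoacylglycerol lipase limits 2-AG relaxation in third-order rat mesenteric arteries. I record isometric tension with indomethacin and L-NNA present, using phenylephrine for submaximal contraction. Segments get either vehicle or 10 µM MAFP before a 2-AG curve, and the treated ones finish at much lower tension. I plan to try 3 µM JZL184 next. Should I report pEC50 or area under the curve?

**Best answer:** Calling this potentiation now could credit 2-AG with relaxation that MAFP produced itself. In this preparation, direct relaxation is a concern above about 30 nM MAFP or 300 nM JZL184. Your MAFP is roughly 300 times that level, and your planned JZL184 is ten times it. Neither a different statistic nor additional phenylephrine separates the two effects.

Redo the curves after 40 minutes with 30 nM MAFP or 300 nM JZL184. That is enough to enhance the response, because both compounds progressively inactivate the enzyme by covalent binding.

Start with contracted segments that receive only inhibitor or vehicle, and watch them for as long as your additions normally last. There is little evidence on the size or precise threshold of the direct effect, so this control decides your concentration. Go lower if the inhibitor costs you tone.

Then cover 1 nM to 10 µM 2-AG, reporting pEC50 if you reach a plateau and area otherwise. The case for the lipase is strongest if both inhibitors enhance 2-AG while neither enhances relaxation to anandamide.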